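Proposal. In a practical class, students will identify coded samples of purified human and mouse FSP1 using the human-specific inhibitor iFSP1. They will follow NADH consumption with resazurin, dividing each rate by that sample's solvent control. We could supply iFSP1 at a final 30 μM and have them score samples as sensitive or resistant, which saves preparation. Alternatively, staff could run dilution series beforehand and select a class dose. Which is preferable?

Review. Differences in baseline activity between samples need not trouble us, since each is normalised to its own control, provided that each enzyme is used at the same concentration as its reference. My concern is the yes-or-no scoring, which assumes that a preference known from cells is absolute in a tube. Purified enzymes may differ only in how much inhibitor they need. A dose chosen to be decisive can then exceed what either tolerates.

Under the first option, the mouse sample is meant to be the resistant one. Students would watch most of its activity vanish and call both samples human, and careful work would be marked wrong.

I recommend the second option. In this assay, iFSP1 inhibits mouse FSP1 with an IC50 of about 13 μM, only some 40-fold above the human value of 0.33 μM. Why it does so while sparing rodent cells is not understood. At 30 μM, the calculated residual activities are 30% and 1%, and both would look sensitive.

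Staff should titrate verified proteins from 0.01 to 100 μM, if soluble, using exactly the class's substrate concentrations. Choose the geometric mean of the fitted IC50 values. This should be near 2 μM, leaving roughly 86% of mouse activity and 14% of human. Write the marking ranges from independent runs at that dose, confirm that they do not overlap, and put both references on every student plate.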